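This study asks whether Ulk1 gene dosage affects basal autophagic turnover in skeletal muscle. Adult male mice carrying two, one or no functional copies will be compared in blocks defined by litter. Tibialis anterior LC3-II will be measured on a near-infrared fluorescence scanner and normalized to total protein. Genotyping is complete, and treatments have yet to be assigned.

The customary analysis compares colchicine-minus-vehicle LC3-II across fed genotypes. It usually works, but some laboratories obtain no accumulation, which can conceal differences. We will therefore first verify a rise in fed wild types given 0.4 mg/kg/day intraperitoneally for two days.

If it appears, we will test the genotype-by-colchicine interaction in fed animals, accounting for litter. Otherwise, basal flux will be reported as unresolved, and approved, monitored arms fasted as briefly as possible during treatment will assess induced flux. The dose will remain fixed because 0.6 mg/kg is potentially lethal.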